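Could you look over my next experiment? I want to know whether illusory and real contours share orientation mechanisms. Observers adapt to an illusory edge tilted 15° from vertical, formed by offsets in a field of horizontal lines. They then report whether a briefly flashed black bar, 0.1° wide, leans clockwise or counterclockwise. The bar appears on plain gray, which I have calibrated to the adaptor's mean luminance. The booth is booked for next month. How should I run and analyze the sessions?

Change the test display first. Tilt aftereffects weaken when adaptor and test have different backgrounds, even at equal mean luminance, so plain gray could hide real transfer.

Draw your bar over continuous horizontal lines with the inducers' width, spacing and luminance, keeping the same field luminance and aperture. Leave out the offsets, and position the lines midway between those of the adaptor.

To check that intersections are not responsible, add a version with a 0.5° clear strip around the bar, jittering the line ends by up to 0.3°. Use gray and short, position-jittered vertical lines as mismatched comparisons of equal mean luminance. Give both short-line versions the same total line length.

Counterbalance the blocks, and include bar-to-bar adaptation as a reference. Fit P(clockwise) = 1/(1 + exp(−a(x − b))) against test orientation x. Subtract each background's unadapted b from its adapted b, then compare matched and mismatched shifts within observers. Check whether the lines merely make judgments harder, which would lower a.

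Expect even matched transfer to fall well below the reference. The evidence is limited, so pilot its size.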